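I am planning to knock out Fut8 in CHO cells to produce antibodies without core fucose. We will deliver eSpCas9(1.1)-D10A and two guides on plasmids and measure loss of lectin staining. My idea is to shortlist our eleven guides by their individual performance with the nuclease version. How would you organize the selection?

Shortlist pairs using the nickase itself. In plasmid-transfected human lines, guides that are feeble with eSpCas9(1.1) can form productive D10A pairs, so a nuclease cutoff removes good options. Whether hamster cells behave likewise needs checking. Couple each feeble guide to an efficient cutter on the opposing strand, PAMs outward, within roughly 100 bp. Keep DNA amounts equal and run non-targeting and proven-pair controls. Accept the guide if its pair clearly reduces lectin staining more than either single nick or that guide with nuclease. Then take your best pair overall into cloning.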